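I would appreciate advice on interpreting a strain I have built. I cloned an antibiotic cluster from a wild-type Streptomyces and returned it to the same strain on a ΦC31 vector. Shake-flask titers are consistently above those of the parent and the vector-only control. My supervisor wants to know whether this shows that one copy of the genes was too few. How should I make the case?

You first need to exclude location, because the added cluster occupies different surroundings from the original. A single copy in a new place sometimes delivers the entire gain and sometimes none. Your vector control cannot reveal this, since it carries no cluster.

Remove the native cluster, ideally including every gene on your construct, and check that production ceases. Put the construct into this mutant and into the parent, then verify the sites and copy numbers. Grow several independent clones of each alongside both existing controls.

Now compare the titer distributions of the vector-only strain (E), the moved single copy (R) and the two-copy strain (D). R − E measures relocation, and D − R measures what the native copy adds. You can argue for dosage if R stays at E while D is higher. If R reaches D, moving the cluster is enough, and an intermediate value points to both. Transcript levels cannot make this distinction.

Reports on relocation are few and conflicting, so check your own strain and leave both explanations open meanwhile.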